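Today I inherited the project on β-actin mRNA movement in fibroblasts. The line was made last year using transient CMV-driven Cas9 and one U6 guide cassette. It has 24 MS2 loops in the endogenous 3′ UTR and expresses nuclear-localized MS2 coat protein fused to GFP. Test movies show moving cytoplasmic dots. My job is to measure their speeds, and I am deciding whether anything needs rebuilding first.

That lone cassette would concern me if fluorescent dCas9 were the label. Strong expression can then outrun guide production and leave mRNA invisible, which calls for three to six cassettes and less dCas9. Here, though, the guide was only used to make the knock-in. The coat protein binds the loops directly, so extra guide would achieve nothing. I will keep the line, confirm the dots by smFISH and track them as usual, dividing distance traveled by elapsed time for each directed run.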